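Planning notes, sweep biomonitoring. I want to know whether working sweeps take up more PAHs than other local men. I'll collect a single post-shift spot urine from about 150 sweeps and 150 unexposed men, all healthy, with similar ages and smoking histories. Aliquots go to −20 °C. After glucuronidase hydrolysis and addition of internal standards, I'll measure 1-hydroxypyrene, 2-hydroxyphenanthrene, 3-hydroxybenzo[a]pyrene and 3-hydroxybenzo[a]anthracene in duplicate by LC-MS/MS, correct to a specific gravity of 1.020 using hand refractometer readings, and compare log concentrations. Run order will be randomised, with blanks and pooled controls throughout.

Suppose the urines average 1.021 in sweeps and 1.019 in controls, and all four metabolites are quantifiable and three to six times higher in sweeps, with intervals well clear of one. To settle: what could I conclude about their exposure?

Let's imagine we announce higher uptake in sweeps and turn out to be wrong, even though the blanks, pools and duplicates all behaved. The fault would have to lie in something that differs between the groups and that those controls never experience.

One candidate is urine dilution, since a laboratory pool can't tell us whether specific gravity was the right correction. The correction scales with the excess over 1.000, so we are comparing 21 with 19, a difference of about 10%. Leaving it out would raise our ratios by roughly that much. Creatinine might give slightly different figures, especially if sweeps are more muscular, but to erase even the smallest ratio we would need a hidden threefold difference in dilution. That isn't credible in healthy men with such similar readings.

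We can also look at what happens before the internal standards go in. They can't correct for losses in the freezer or incomplete hydrolysis, and 3-hydroxybenzo[a]pyrene is prone to oxidation and sticking to surfaces. However, shared losses largely cancel in a ratio. We would need the control urines selectively to lose two-thirds or more of all four metabolites, including the sturdier ones, which is very unlikely with the same handling.

Could soot from a sweep's hands get into the cup? It could, but soot carries mainly parent PAHs, and we are measuring hydroxylated products that the body excretes mostly as conjugates. Stray soot is a poor explanation for a consistent rise in all four.

So we can conclude that working sweeps take up substantially more PAHs than comparable local men, including carcinogenic ones, with post-shift metabolite concentrations three to six times higher. Given similar ages and smoking, their work is by far the likeliest source. The result describes recent uptake by all routes together, so it doesn't separate skin from inhalation or measure lifetime dose.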